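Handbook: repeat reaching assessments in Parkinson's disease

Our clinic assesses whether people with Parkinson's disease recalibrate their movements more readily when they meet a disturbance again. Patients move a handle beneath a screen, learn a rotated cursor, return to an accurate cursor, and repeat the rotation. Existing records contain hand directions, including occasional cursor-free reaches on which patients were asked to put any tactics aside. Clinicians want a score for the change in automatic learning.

1. Replace the occasional test reaches with a measure that requires no switching. Remembered tactics can spill into those reaches early in round two, making unchanged or weaker recalibration look improved. Fix the cursor's path 15° off target, explain this, and have patients ignore it and reach straight for 80–100 four-target cycles.

2. Finish each round with ten cursor-free cycles to confirm the aftereffect. Keep the preceding pauses equal, since about a quarter can fade in a minute.

3. Between rounds, reverse the offset until median hand direction stays within 5° of the target for six cycles, then give at least thirty accurate-cursor cycles. Check for rebound after one-minute rests, because leftover adaptation resembles improvement.

4. Give comparable patients the same accurate-cursor practice before their first round. That practice alone can remove a few degrees of adaptation, so judge any decline against them.

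5. Score the change in predefined windows and test it in both directions, since it may be negative. Check that reaction times stay steady and patients deny re-aiming.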